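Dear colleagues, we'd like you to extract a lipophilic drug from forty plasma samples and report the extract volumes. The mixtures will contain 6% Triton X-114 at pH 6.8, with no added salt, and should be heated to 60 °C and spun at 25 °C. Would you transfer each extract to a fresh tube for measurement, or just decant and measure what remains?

Thanks for the details. Measuring a residue makes us ask what else it could hold, since all of it will be credited to one component. Polymer on nanotubes gets overestimated that way, probably because the tubes burn with their coating and add to the weight lost.

For your volumes to be inflated like that, an aqueous layer would have to lie under the surfactant. That can happen with 20–30% ammonium acetate, and we would then remove it by microsyringe. Without added salt, your mixture gives just two layers, with the surfactant at the bottom. We'll therefore decant and measure what remains.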